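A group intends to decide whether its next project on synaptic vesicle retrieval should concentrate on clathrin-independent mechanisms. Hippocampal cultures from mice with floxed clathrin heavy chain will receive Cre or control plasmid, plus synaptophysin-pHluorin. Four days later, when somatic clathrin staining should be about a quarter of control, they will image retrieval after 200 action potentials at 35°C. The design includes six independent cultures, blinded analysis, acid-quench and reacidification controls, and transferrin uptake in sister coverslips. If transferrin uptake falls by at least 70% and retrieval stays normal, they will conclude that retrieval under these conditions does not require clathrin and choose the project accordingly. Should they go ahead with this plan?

Six independent cultures and blinded analysis address variability and bias. Acid quenching and reacidification controls separate internalisation from vesicle acidification, and imaging at 35°C avoids the distortions of room temperature. The measurement of retrieval is therefore sound, and the inference rests on whether clathrin has been removed from the place where retrieval occurs.

Transferrin uptake became the standard test of clathrin loss in dividing cell lines. There, growth dilutes the remaining protein, and the test and the process under study draw on the same cytoplasmic pool. Neither condition is assured in these neurons. Cre stops new synthesis only as existing message decays, and the protein must then disappear by degradation. Transferrin uptake is mainly somatodendritic, whereas boutons concentrate clathrin, receive it by slow axonal transport and reuse it locally. A soma at a quarter of control after four days may belong to a neuron whose terminals retain considerably more.

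Even equal depletion would not guarantee equal effects. Continuous receptor uptake may fall steeply with clathrin supply, while a bouton with a local reserve could still handle one train of 200 action potentials. Findings on whether residual clathrin sustains retrieval in this way vary between laboratories. A 70% fall in transferrin uptake with normal retrieval is thus compatible both with clathrin independence and with enough residual clathrin to do the job. More cultures would only measure that ambiguous result more precisely.

Resolving it requires deeper depletion, verified at the synapse. Longer deletion carries a risk of declining health or compensation, but that is preferable to basing a project on a protein that may still be present in sufficient quantity.

The group should not adopt the day-four decision rule. They should extend deletion to roughly ten to fourteen days and stain for clathrin in the pHluorin-positive boutons, alongside retrieval imaging. If bouton clathrin is near background and retrieval remains normal in terminals that still release normally, the clathrin-independent project is justified. If retrieval slows, clathrin should stay central to the project. If substantial clathrin persists, normal retrieval is inconclusive and should not decide the choice.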